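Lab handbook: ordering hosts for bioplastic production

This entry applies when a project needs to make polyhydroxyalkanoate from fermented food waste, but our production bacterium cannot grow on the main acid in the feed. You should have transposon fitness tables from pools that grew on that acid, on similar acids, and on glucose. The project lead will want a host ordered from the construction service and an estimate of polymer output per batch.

1. Order three hosts at once: the top repressor deletion, a partner repressor deletion, and the double. The winner outgrew a pool that was mostly idle, so it may barely grow alone. The partner may show its value only in the double, which the screen never tested.

2. Fill in the partner from regulators with fitness above 1 and t above 4 on the main acid. Prefer strong enrichment on similar acids, none on glucose, and a neighboring catabolic operon with negative scores. These signs suggest that it represses another needed step.

3. Keep the double on order even if a single fails, because either remaining repressor could block growth.

4. Run replicated curves of all three and the parent on each acid. Evidence for pairing is slender, so accept a single that equals the double in lag, rate, and density.

5. Estimate output from the chosen host's measured acid consumption and polymer content in real feed. Enrichment scores are relative and cannot supply a production rate.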